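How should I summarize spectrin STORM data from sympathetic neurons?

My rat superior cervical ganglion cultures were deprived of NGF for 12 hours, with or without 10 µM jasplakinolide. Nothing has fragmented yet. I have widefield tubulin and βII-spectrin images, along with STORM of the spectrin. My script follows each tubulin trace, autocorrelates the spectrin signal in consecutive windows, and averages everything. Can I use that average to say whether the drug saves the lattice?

Best answer: That average gives a low score both to scrambled spectrin and to missing spectrin, and your treatments may produce one each. Mouse DRG axons deprived of NGF keep their spectrin coverage but lose order. With 10 µM jasplakinolide, most regions stay ordered while some lose spectrin. Your script could make those outcomes look alike.

Give it two outputs. For coverage, align the widefield channels, threshold spectrin against background, and skeletonize the tubulin mask. Divide the skeleton length positive for spectrin by the whole skeleton length. For order, use 10 nm bins and 1,900 nm windows, average the autocorrelations per axon, and take the 190 nm peak minus the 95 nm trough. Show how excluding empty windows changes it.

Weak order with full coverage means disassembly in place. Good order with reduced coverage means preservation with patchy loss.

The gaps are known from just one culture system and dose, so add time-matched drug and vehicle dishes with NGF. Use the healthy dishes to check position too, since DRG axons appear more periodic distally.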